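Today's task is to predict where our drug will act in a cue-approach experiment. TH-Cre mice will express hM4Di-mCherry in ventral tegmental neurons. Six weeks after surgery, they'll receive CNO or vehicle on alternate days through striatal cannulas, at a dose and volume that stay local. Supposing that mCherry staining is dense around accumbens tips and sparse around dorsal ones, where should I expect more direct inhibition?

Cannula damage is the obvious objection, but it's present on vehicle days too.

I am relying on a tagged protein to tell me what a treatment can reach. That fails when the treatment acts at the cell body and so affects branches where the tag is undetectable. With systemic CNO, this fusion can make inhibition look too confined, probably because trafficking leaves some axons poorly labeled.

Our CNO, however, stays around the terminals. It has to act on receptors at the infusion site, so their distribution is exactly what I need to know, and the fusion stain reports it. Additional axons lacking receptor would give the drug nothing to act on.

I'll predict stronger direct inhibition at the accumbens sites. We can stain for mCherry as usual, plot each cannula tip against the receptor label, and compare CNO with vehicle at each site.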